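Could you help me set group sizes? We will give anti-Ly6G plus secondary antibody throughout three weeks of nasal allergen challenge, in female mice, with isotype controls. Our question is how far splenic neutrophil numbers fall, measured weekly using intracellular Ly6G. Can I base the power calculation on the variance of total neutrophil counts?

A total is a risky basis for planning when it blends sizeable populations that respond differently, because it misstates the effect in each. That can happen in the nose, where these antibodies may reduce Siglec-F+ neutrophils more steadily than Siglec-F− ones. Reports conflict, so anyone making a nasal claim should check both.

Your claim concerns the spleen, however, where Siglec-F+ neutrophils are scarce. There is no substantial second pool to distort the figure, and the total is essentially the Siglec-F− count. Use its variance and the smallest fall you care about to size the groups. Allow separate treated and control mice for each harvest, and report total splenic depletion with confidence intervals.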